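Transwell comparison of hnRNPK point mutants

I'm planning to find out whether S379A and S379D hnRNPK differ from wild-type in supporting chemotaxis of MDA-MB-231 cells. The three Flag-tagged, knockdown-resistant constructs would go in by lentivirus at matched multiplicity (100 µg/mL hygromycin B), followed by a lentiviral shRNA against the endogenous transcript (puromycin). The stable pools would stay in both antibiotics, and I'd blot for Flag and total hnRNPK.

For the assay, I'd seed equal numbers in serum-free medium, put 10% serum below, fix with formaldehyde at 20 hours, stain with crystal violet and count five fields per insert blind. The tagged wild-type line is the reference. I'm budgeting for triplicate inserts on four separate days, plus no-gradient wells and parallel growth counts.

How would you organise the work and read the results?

The comparison depends first on how completely the pools replace endogenous hnRNPK. Hygromycin at 100 µg/mL is towards the low end for selection, so untransduced cells should be shown to die at that dose. Escapees would have to form a sizeable, unequal share of the pools to distort the ranking, which Flag immunofluorescence would reveal. A single Flag tag adds only about 1 kDa, so if the bands do not resolve, an shRNA-only sample or endogenous-specific qPCR should confirm knockdown.

Growth competes only modestly with migration. With a doubling time of roughly 30 hours, 20 hours permits at most about a 1.6-fold increase, and less without serum. Even a 20% difference in growth rate would shift counts by only about 10%, which the parallel counts can account for.

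The gradient and available space are also finite. Serum proteins leak into a roughly 100 µL upper chamber over several hours to a day, so late crossing partly reflects undirected movement. This affects all lines alike and leaves a useful early gradient. About 30,000 cells on a 0.33 cm² membrane with 8 µm pores gives roughly one pore per cell, and saturation is unlikely unless the underside approaches confluence.

The plan is sound as it stands. Establish the rescue pools, add the shRNA, verify comparable expression and use early passages. Run all three lines together each day, swab the upper surfaces and count fields at fixed positions. Average fields and then inserts, giving four independent values per line, and compare each mutant with that day's wild-type. A consistent difference exceeding the growth difference indicates altered migration. A proportional change in no-gradient wells suggests general motility, whereas a change confined to serum wells suggests an altered serum response, with equal serum on both sides distinguishing chemotaxis from chemokinesis. Opposite effects of S379A and S379D would support regulation by phosphorylation, as would, more tentatively, a change in only one.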